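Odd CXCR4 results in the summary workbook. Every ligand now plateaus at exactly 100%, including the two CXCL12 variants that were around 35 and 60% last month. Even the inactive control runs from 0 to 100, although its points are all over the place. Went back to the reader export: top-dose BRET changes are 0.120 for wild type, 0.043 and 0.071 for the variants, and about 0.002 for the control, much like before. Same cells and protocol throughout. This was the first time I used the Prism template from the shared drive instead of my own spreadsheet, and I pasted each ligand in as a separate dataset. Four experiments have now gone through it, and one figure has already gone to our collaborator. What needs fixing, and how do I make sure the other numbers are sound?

The template is almost certainly normalising each dataset to its own smallest and largest values. That forces every ligand to span 0 to 100 and stretches the control's noise across the whole axis. Your raw data look sound: relative to wild type, the variants give 36% and 59%, and the control about 2%.

Open the Normalize parameters in Prism to confirm how 0% and 100% are defined. In a copy of the template, remove that step and enter vehicle-subtracted responses as a percentage of the same plate's wild-type maximum. Check that the fit neither uses a "normalized response" equation nor fixes Top at 100, and look for leftover transforms or excluded points.

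Reprocess all four experiments from the reader exports, checking one against your old spreadsheet. Replace all maxima and anything derived from them, including statistics and bias estimates. Rescaling alone leaves individual EC50 values unchanged if the plateaus were free, but constrained or pooled fits may shift. Report the control as inactive, without an EC50.

Tell your collaborator today that a scaling error made the variants and control look fully active, and that a corrected figure is coming. Let the template's owner know too, since other people's results may be affected.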